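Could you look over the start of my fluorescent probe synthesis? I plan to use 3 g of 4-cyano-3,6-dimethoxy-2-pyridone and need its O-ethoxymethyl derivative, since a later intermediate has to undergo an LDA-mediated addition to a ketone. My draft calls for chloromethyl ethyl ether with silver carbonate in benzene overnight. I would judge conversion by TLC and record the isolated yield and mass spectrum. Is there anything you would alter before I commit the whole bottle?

What catches my eye is the 3,6-dimethoxy pyridone with an electron-withdrawing group at position 4. Replace your nitrile with an aldehyde and you have a compound that breaks the silver rule. With chloromethyl ethyl ether and silver carbonate in benzene, it gives nothing but N-alkylated product. Its N-protected quinoline derivative then fails in an LDA addition to a ketone that works with the O-isomer.

For that aldehyde, the remedy is diisopropylethylamine (DIPEA) in DMF without silver, which makes the O-ether the major product by about fourfold. The DMF matters, since nitrogen still wins with DIPEA in benzene or dichloromethane.

The pattern is established only within the aldehyde's own series, so I would use it as the starting point for your nitrile and verify the attachment. Neither a clean TLC spot nor the correct mass will tell you which isomer you have.

1. Dissolve 0.45 mmol of the nitrile in 1.5 mL of dry DMF.
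2. Add 0.90 mmol of DIPEA, followed by 1.35 mmol of chloromethyl ethyl ether. Follow your volatile carcinogen procedures, including working in the hood through the quench.
3. Give it three hours at room temperature and check conversion.
4. Quench with aqueous bicarbonate, extract, and wash out the DMF. Separate the products on silica, beginning with 9:1 hexanes/ethyl acetate and adjusting as needed.
5. Run a carbon spectrum or HSQC on each product. You want the protecting group's methylene near 91 ppm. A signal around 71–78 ppm points to attachment at nitrogen, which HMBC can confirm.
6. Weigh the O-ether. The aldehyde gives about 70%, but base your quantities on the nitrile's own yield.

Start with this small DMF reaction, and commit the bottle once the spectrum confirms the O-ether.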